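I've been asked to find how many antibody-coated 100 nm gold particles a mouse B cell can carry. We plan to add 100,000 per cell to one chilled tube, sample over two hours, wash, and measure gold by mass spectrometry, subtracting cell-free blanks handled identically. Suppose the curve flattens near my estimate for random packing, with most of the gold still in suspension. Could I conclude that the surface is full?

Most people would worry about loose gold sedimenting with the cells, but the blanks account for that. What bothers me is that every time point draws on one portion of reagent, whose members I'm treating as interchangeable. If only a few members of a population react well, a reaction can stall when those are spent, while the bulk measurement still shows plenty. The curve looks just like saturation.

My particles could differ in how many antibodies they carry and which way those face. If the good ones run out, I'll report too low a capacity and blame crowding. Agreement with packing wouldn't rescue me, since plausible radii and packing fractions move that estimate severalfold.

With antibody-coated magnetic nanobeads on human blood cells, one incubation can level off at half of capacity or less while about 95% of beads remain free, possibly for this reason. For gold on mouse cells it's only a suspicion, but I couldn't claim a full surface without testing it.

So I'll take parallel samples through one to five 30-minute rounds at 4°C, pelleting the cells, discarding the supernatant and adding fresh particles each time. Antigen-negative cells will go through the same rounds, and I'll include one incubation matched for total dose and time. If fresh particles add no specific binding, the first plateau stands. Otherwise I'll report capacity where further rounds stop adding gold.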